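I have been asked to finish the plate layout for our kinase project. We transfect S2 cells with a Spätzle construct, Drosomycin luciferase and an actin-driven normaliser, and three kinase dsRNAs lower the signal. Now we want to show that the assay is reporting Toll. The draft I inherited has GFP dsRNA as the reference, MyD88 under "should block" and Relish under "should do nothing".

I need to change that last column. Although Relish is the Imd transcription factor, this Spätzle response needs it as well as Dorsal, so a healthy assay would appear to fail. The upstream Imd components are what should be dispensable. I'll put Imd dsRNA there, keep MyD88 as the blocker, and verify that the Imd dsRNA suppresses an Attacin A reporter induced by heat-killed E. coli. Dependence on MyD88 without dependence on Imd will support Toll. Labs differ on the Relish requirement, so I'll first test Relish and Dorsal knockdowns in our stock.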